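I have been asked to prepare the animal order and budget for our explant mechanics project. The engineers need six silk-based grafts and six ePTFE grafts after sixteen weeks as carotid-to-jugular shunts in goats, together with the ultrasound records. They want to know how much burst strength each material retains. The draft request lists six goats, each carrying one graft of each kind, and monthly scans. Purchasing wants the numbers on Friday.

The order assumes that every goat reaches week sixteen, and this layout puts that in doubt. Either graft could provoke stenosis where it joins the jugular. If both veins narrow, collaterals may not drain the head adequately, and brain edema can force euthanasia within about a month. Each such loss also removes two specimens.

I will therefore cost one graft per goat, with the other jugular untouched. That means at least twelve animals, randomized to material and side, with three left and three right per material. The grafted vein can still narrow, so I will discuss spares. A patency comparison would need a larger order.

If the engineers must have pairs, enrollment is n/(1 − p). With a provisional loss fraction of one third, six pairs require nine goats. We would agree on neurological humane endpoints beforehand, follow a small first group past four weeks, and revise p before ordering the rest.

Monthly scans could miss the warning, so I will budget for weekly imaging of the grafts and both outflow veins. Narrowing on both sides goes promptly to the veterinarian, even in a lively goat with good flow. Staff must treat head swelling, dullness, head pressing, ataxia, blindness or seizures as emergencies.

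Pathology needs funding too. We must section the venous anastomosis and outflow vein before blaming a clot, because neointimal growth alone can close a graft. Any early death also needs a brain examination.

The patency figures accompanying the specimens will be recalculated over all implants, since dropping goats lost to stenosis would flatter them.

My cover note will say that the evidence is thin, that other groups' experience varies, and that these precautions are reasoned but untested. I will check the assumptions against our facility's records and our first scans.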